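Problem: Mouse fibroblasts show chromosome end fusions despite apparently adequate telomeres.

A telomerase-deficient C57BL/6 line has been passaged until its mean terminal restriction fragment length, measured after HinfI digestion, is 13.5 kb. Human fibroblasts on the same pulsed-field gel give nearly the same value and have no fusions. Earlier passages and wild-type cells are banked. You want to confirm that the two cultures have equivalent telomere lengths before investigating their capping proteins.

Likely cause: The mouse repeats are much shorter than the human ones. Mouse subtelomeres have few restriction sites, so each HinfI fragment includes roughly 10–15 kb of nontelomeric DNA, against a few kilobases in humans. This can inflate short mouse telomeres two- to threefold or more. Correct the numbers, because a footnote leaves the comparison wrong.

Remedy:

1. Digest DNA from wild-type cells and early, middle and late passages, all of the same background.

2. Quantify it fluorometrically after digestion and load equal amounts on one pulsed-field gel. Also run the shorter samples on a constant-field 0.7% gel, since pulsed-field analysis can miss fragments below about 5 kb.

3. Denature the DNA and hybridize with a telomeric probe. From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate total signal, I = ΣODᵢ, and mean length, M = ΣODᵢ/Σ(ODᵢ/Lᵢ).

4. Fit M = S + kI within each gel. Signal scales with repeat content, so the intercept S estimates the subtelomeric length. Check linearity and agreement between gels. If either fails, look for unequal loading or interstitial repeats.

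5. Report M − S, its uncertainty and the raw M. If the banked series is unusable, subtract about 10 kb and label the result approximate. Here that leaves around 3.5 kb.

6. Convert the human value to repeat length too, using its own offset or sequencing.

Verification: Perform quantitative FISH with both species' metaphases on one slide, telling them apart by centromere position. Relative intensities should follow the corrected lengths.

If M is close to S, prefer nanopore sequencing. Ligate an overhang-complementary adapter to undigested DNA and measure from adapter to subtelomere. To avoid favoring short tracts, sort reads longest first and stop including them when read length falls below the running median telomere length. Report that median and the fraction below 3 kb.

Recalibrate for other strains or enzymes, and never apply S to individual chromosome ends.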